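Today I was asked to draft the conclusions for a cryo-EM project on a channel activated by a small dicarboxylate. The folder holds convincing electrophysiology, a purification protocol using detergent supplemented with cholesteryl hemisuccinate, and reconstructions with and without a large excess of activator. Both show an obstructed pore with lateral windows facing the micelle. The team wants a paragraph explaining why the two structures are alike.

The customary explanation is that detergent samples lack voltage and a bilayer, but that overlooks a possible competitor in both tubes. Cholesteryl hemisuccinate (CHS) can wedge its sterol into those windows and put its succinate on the ligand-binding arginines, apparently trapping lipid-plugged states. It accumulates in micelles, so excess activator may fail to displace it.

My paragraph can therefore say only that we detected no ligand-dependent change in CHS. I will look for sterol head groups at the binding site and request the deciding experiment, which is an otherwise identical purification with no CHS from extraction onward, imaged with and without activator.

Every dataset then needs equally thorough classification focused on the pore and windows, with no symmetry applied. I will judge the classes by lipid occupancy and side chains, because the backbone may hardly move. Radii computed with and without lipids will show what causes the obstruction.

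Support for this mechanism comes from a single channel, so ours may behave differently. If omitting the additive has no effect, I will propose bilayers and voltage.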